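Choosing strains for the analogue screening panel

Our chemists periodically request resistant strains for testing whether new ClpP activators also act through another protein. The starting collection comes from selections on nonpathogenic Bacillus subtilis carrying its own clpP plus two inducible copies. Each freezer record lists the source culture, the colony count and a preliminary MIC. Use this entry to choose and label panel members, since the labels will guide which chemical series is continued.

1. Treat every isolate as a possible clpP mutant. Missense subunits that assemble badly can sequester wild-type subunits, so three copies may yield resistance as often as one.

2. Blot for ClpP in parent and engineered cultures given no addition, inducer alone, drug alone, or both. Judge dosage from the drug-treated samples, because induction of the native gene can overwhelm the added copies.

3. Repeat MICs across a broad dilution series. Keep the inoculum well below the reciprocal of the resistance frequency, so that further mutants do not distort the endpoint.

4. Pencil in the most expressed locus for high MICs and a weaker locus for intermediate ones. Two resistance levels can reflect one target, with different amounts of defective protein.

5. Amplify each copy and its promoter with locus-specific primers, and sequence the products separately. The link between MIC and locus has little evidence behind it, so final labels require sequence.

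6. Label an isolate as a candidate for another mechanism only if all copies are intact, then sequence its genome. If none qualifies, tell the chemists that this collection provides no second-target strain.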